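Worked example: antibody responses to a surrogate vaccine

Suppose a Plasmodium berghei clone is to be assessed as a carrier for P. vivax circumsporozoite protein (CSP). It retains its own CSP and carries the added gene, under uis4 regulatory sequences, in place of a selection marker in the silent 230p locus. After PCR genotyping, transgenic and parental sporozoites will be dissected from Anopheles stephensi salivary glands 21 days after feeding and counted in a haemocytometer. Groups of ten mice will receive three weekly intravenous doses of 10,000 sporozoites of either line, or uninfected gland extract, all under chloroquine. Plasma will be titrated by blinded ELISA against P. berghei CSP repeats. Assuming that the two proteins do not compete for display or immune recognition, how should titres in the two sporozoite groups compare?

Titres against the P. berghei CSP repeats should be about the same in the two sporozoite groups, and both should be far above those in mice given uninfected gland extract.

Both lines retain the native CSP gene under its own promoter, so their sporozoites should carry similar amounts of the antigen being measured. Each mouse receives 30,000 sporozoites in total, by the same route and on the same schedule. With no competition for display or recognition, the added P. vivax protein takes nothing away from this response. Its repeats also differ in sequence from those of P. berghei, so it should add little to the ELISA signal.

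Could the insertion have weakened the parasite enough to lower the titres? It would have to reduce the amount of CSP that the immune system encounters. Poorer sporozoite production in mosquitoes would not do that, because the doses are counted after dissection. A lower yield would only mean dissecting more glands. A modest reduction in liver infection would also have little effect, since antibodies to the repeats are driven largely by the CSP already coating the injected sporozoites. Even sporozoites that cannot complete liver development induce these antibodies well. There is also little reason to expect a severe defect, because 230p is dispensable in P. berghei and the added uis4 sequences leave the parasite's own uis4 gene intact.

Chloroquine suppresses blood-stage infection in both groups while leaving sporozoites and liver stages unaffected, so their exposure remains comparable. The gland extract group establishes the background due to mosquito material and the injections.

Individual mice will vary, so the comparison should use log-transformed titres. The expected result is two overlapping distributions, with a ratio of geometric means near one, indicating that the clone carries P. vivax CSP while preserving the antibody response to its own.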